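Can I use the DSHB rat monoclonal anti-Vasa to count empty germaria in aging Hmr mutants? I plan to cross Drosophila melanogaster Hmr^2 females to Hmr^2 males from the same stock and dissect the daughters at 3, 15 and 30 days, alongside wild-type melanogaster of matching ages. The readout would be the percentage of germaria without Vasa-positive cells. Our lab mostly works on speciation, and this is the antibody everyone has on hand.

Yes, that antibody suits your experiment. The case in which it misleads involves daughters of melanogaster Hmr^2 mothers and D. simulans w.501 fathers. In those hybrids it fails to show germ cells from the germarium through stage 3, so calling a germarium empty requires an antibody that recognizes both species' Vasa.

Your fathers come from the same melanogaster stock as your mothers. Both vasa alleles in every daughter therefore encode melanogaster protein, which the monoclonal recognizes. Carrying Hmr^2 does not make a fly a hybrid, and the monoclonal remains appropriate for pure melanogaster ovaries. You have no need for a second Vasa antibody or a simulans control.

Fix and stain mutants and wild type together at each age, following your normal protocol. Take stacks through the full depth of each germarium, and score it as occupied if it contains specifically stained cells and as empty if it contains none. Record which female each came from, calculate the empty percentage per female, and compare the genotypes at your three ages.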